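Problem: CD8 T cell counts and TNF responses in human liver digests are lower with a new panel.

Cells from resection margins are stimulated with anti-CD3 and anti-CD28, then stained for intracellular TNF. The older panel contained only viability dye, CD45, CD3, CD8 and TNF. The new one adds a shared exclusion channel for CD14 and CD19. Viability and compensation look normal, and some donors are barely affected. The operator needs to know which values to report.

Likely cause: The exclusion channel is removing real T cells. Liver CD8 T cells can display CD14, apparently acquired from myeloid neighbours, and these cells are particularly good cytokine producers. Losses can range from a few percent to almost half, depending on the donor.

Remedy: Restain with CD14 in a separate channel that receives little spillover spread.

1. Restrict the dump to CD19, with CD66b if needed. HLA-DR, CD36, TLR2 and TLR4 would remove the same T cells. Keep CD56-positive T cells.
2. Block Fc receptors and choose an Fc-silenced recombinant CD14 antibody where available.
3. Select lymphocytes by scatter, followed by strict singlets and live, CD45-positive, dump-negative, CD3-positive, CD8-positive events. Exclude CD4 if there is room. Myeloid cells fall away at the scatter and CD3 gates.
4. Plot CD14 last, against a fluorescence-minus-one or isotype control. Record the positive fraction, f, in freshly stained cells, because culture with myeloid cells or bacterial products can inflate it.
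5. Find the TNF-positive proportions in the CD14-positive subset, p, and the negative subset, q. The complete response is fp + (1 − f)q. The dump loses fraction f of the cells and lowers the response by f(p − q).
6. Report the total and both subsets. Include unstimulated values, as background subtraction conceals constitutive production.

Confirmation: T cells stuck to monocytes can look similar. Genuine events match other CD8 cells in size, CD45 and T-cell receptor intensity, and should be scarce in paired blood. Use imaging flow cytometry if you can. A lack of CMV or other antigen stimulation does not rule the subset out, and neither does absent CD14 RNA.

If the discrepancy persists: Findings on this subset's abundance are mixed, so check whether your own f is large enough to explain the gap. Log donor age, dissociation method and freezing. If f is tiny, look for another cause.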